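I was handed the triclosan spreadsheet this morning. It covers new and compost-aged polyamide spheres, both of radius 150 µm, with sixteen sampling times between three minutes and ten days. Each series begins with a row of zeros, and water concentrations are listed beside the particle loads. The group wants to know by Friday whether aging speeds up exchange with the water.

Above all, I must stop a single exponential from being pinned to the origin. I'll remove the zero rows and fit q = qe − (qe − q0)exp(−kt), with q0 free and qe the equilibrium load. While diffusion layers build inside the spheres, uptake runs fast and can supply half the final load. A curve through zero hides this by raising k, possibly tenfold, and unequal errors could reverse my aging comparison. Even with q0 free, keeping (0,0) would restore much of that bias.

Before trusting the estimates, I'll confirm dense early sampling, a linear isotherm and depletion below 10%. Saturation or heavy depletion would need different equations. I also need a plateau, or k and qe may be unidentifiable.

Next I'll fit the early phase explicitly, integrating numerically from q(0) = 0:

dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)].

Here r0 is the initial rate and τ is the relaxation time. I'll keep all four parameters positive, start from my first estimates, and try several τ values with r0 ≈ q0/τ.

Then I'll compare errors, early residuals and stability across starts. The transient model wins if it consistently removes systematic misfit. If the burst ended before three minutes, I'll use the free intercept. If q0 is negligible and the constants agree, the ordinary fit will do. If I can't distinguish the models, I'll give the range.

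For Friday, I'll tabulate k, τ, K = qe/Cw and ku = K·k separately, with load and water concentration Cw both per unit mass. Aging could raise the uptake constant ku through stronger partitioning while lowering k, which governs release and late equilibration.

Finally, assuming internal diffusion limits uptake, I'll calculate the layer thickness δ = akτ/3, with a = 150 µm, and the diffusion coefficient D = δ²/τ. The model has little independent validation, and extra parameters improve fits anyway, so I'll check that δ is well below a and compare D with independent measurements.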